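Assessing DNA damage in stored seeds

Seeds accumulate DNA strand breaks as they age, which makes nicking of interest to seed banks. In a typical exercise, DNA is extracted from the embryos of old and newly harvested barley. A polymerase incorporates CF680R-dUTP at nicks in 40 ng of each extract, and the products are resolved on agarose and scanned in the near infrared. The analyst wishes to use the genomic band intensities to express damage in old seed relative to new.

Preparations of fluorescent dUTP can contain impurities that both fluoresce and move with genomic DNA through agarose. A band lying far from the unincorporated nucleotide is consequently no proof of incorporation. New seed, having few nicks, suffers the largest proportional overestimate, so the effect of aging appears too small. Dye standards cannot distinguish the two sources of light.

The essential precaution is to centrifuge each stopped reaction through a P30 gel-filtration column before electrophoresis. DNA emerges in the collection tube, leaving small molecules behind. Plan on this routinely for CF680R-dUTP; only some batches of Atto680-dUTP require it.

Little is established for other dyes or gel systems, so examine each stock using full-dye reactions that omit either DNA or polymerase. Run them with and without purification, and repurify if appreciable signal survives.

Finally, measure the recovered DNA and calculate

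dye per microgram = (band intensity − no-polymerase intensity)/(in-gel calibration slope × micrograms in the band).

Divide the old-seed value by the new-seed value. The result is a relative measure, as several dye molecules may enter at one nick.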